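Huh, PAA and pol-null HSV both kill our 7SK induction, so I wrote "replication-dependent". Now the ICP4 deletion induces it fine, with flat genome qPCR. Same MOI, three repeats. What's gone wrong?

Probably nothing has gone wrong except the label. The ICP4 deletion shows that induction can happen without genome replication. PAA and pol-null share a confound: fewer templates mean much less viral RNA overall. An ICP4 mutant overproduces immediate-early transcripts, so it can make more viral RNA despite its earlier block. My best bet is that induction needs enough viral expression, either overall or of one product, though that needs testing for 7SK.

I'd work through the possibilities in this order:

1. The amount of viral RNA drives it. Sequence mock and all four infections, adding spike-ins to equal total RNA before ribosomal depletion and checking that rRNA stays steady. Compare viral reads per million spike-in reads, since differing host shutoff distorts library-size normalisation. If both inducing infections exceed both polymerase blocks, amount is plausible but unproven.

2. An immediate-early protein drives it. Blot for ICP0, ICP22 and ICP27 in all four infections at about 4, 8 and 12 hours, with 7SK measured alongside. Leftover lysates are the quickest first look. If one tracks induction, test its deletion against the parental strain, knock it down or express it alone. If none is individually needed, that favours amount or redundancy. An ICP4 mutant lacking all immediate-early expression, such as d109, should fail to induce either way.

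3. The deletion induces 7SK by a separate route, such as stress from prolonged immediate-early expression. Suspect this if the timing differs from wild type, or if removing your candidate only affects induction by the mutant. Replication could then still be required in a normal infection.

4. The stocks aren't equivalent. Titres from different complementing lines can hide very different particle loads, and three repeats from one stock would share that problem. Compare absolute input genomes at 2 hours, which your qPCR may already give you. If they differ, match on genomes. If UV-inactivated stock still induces, suspect virion components or carryover and try a purified prep.

5. The reference RNA is falling. 7SK is very stable, so loss of a reference mRNA can look like induction. Check the raw Cts at equal input, and confirm against 18S or by northern. Do this first if you normalised to GAPDH or actin.

For now, I'd write: "7SK induction was blocked by PAA or loss of the viral polymerase, but occurred without detectable genome amplification in the absence of ICP4."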